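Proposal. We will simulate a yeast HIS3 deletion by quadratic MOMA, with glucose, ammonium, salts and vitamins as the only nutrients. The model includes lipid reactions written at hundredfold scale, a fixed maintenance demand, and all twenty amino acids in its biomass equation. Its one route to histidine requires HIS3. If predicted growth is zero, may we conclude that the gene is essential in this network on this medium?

Review. A lethality call drawn from a sum of differently scaled terms would often give me pause. The way each reaction is written sets the price of changing its flux, so MOMA may abandon growth in one version of a model and preserve it in an equivalent one. Your lipid scaling may well affect which internal fluxes are reported.

To overturn this call, though, some growing state would have to be available for another weighting to select. Biomass requires histidine, the medium supplies none, and the deletion closes the only route to it. Mass balance therefore forces growth to zero in every feasible state, however distance is measured. The conclusion would be sound. Run MOMA as planned and report the gene as essential under these conditions.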